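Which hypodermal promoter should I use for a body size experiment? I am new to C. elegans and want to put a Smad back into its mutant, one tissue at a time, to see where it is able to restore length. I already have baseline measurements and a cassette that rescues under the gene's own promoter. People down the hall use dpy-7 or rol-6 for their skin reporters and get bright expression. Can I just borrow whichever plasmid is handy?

I would get elt-3 instead. Brightness tells you that a promoter is active in the hypodermis, but both of those collagen promoters can be active there and leave a Smad mutant just as short. One untested explanation is that expression tied to molting supplies the protein at the wrong times. With elt-3, look for a real but incomplete recovery.

I would also go beyond one tissue at a time. A hypodermal construct that achieves nothing singly can give a large boost when the pharynx expresses the Smad too. Make three sets of lines: hypodermal alone, pharyngeal alone (myo-2 plus marg-1), and both co-injected. If the third set outgrows the second, that suggests a hypodermal role, whatever the first shows.

Use several lines per set, and measure age-matched animals after all have begun laying, about 120 hours from egg laying at 20°C. Compare 100 × (transgenic mean / non-transgenic sibling mean − 1) with the value for your native construct.

Labs have had mixed outcomes, and dpy-7 does sometimes work. Borrow it as well and test it against elt-3 in your own strain.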